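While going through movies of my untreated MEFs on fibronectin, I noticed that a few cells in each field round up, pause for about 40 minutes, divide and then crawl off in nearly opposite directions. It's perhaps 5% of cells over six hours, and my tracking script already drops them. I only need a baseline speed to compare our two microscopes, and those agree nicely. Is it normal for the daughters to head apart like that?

Yes, that's normal. Fibroblast daughters often leave in roughly opposite directions, sometimes along near mirror-image paths. They finish division back to back and tend to spread and protrude away from the cleavage site. Contact inhibition of locomotion reinforces this, since protrusion is suppressed where they touch.

About 40 minutes spent rounded up is an ordinary mitosis, and 5% dividing in six hours is unremarkable for MEFs, particularly primary cells or those in reduced serum.

Dropping those cells is the right choice for a baseline speed, because the pause and respreading aren't typical crawling. With the same exclusion applied on both microscopes and the speeds agreeing, your comparison stands. Just note in your methods that dividing cells were excluded, along with the frame interval, since measured speed depends on it, and carry on.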